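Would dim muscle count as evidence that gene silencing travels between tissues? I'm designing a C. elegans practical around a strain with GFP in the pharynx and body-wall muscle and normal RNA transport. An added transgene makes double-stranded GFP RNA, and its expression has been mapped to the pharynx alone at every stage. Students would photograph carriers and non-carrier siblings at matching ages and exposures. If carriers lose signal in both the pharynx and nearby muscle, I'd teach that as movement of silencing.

Yes, that is the right reading, and your design suits it.

The expectation that worm RNA interference always travels goes wrong with a different source tissue. In C. elegans, a GFP hairpin made in the hypodermis, or skin, strongly silences GFP there yet leaves the adjacent seam cells' scm::GFP reporter visibly unchanged. Labs disagree about spread from the skin, so people using that tissue have to check their own lines. They also have to choose their promoter carefully, since native dpy-7 is weakly active in dividing seam cells and direct knockdown could pass for transport.

Your RNA comes from the pharynx, and pharyngeal double-stranded RNA does silence nearby muscle in this species. Your strain can transport it, and you already know the transgene is expressed only at the source. Neither skin complication applies.

Have students measure background-subtracted fluorescence in the pharynx and the neighboring muscle, then compare carriers with their siblings. Run the practical as designed, and teach the muscle dimming as silencing that has moved between tissues.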